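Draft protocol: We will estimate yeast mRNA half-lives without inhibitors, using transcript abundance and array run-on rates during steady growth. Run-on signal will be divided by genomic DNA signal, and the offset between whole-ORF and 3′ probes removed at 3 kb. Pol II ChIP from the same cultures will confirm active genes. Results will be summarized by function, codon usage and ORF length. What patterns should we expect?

Comments: A derived quantity is being compared across groups that differ in a trait affecting one of its inputs. Such a trait can manufacture a convincing biological correlation. In older people, enlarged brain ventricles possibly both dilute spinal fluid proteins and alter MRI readings, making the two seem linked through disease.

Here ORF length affects the synthesis estimate. These arrays overrate short genes relative to long ones, and at a given abundance, faster synthesis implies faster decay. Expect short transcripts to look too unstable relative to long ones, suggesting a false rule about turnover or hiding a true one.

Run-on signal falls with length more steeply than ChIP signal, and neither DNA normalization nor your offset removes the excess. Its mechanism is uncertain, but taking ChIP's trend as real, remove it as follows.

1. Convert both log2 datasets to z-scores, saving the run-on mean and SD.
2. Fit lowess curves against length for each assay, separately on either side of 3 kb.
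3. Calculate bias as run-on curve minus ChIP curve.
4. Calculate (run-on z − bias) × SD + mean, then back-transform and scale these rates before estimating half-lives.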